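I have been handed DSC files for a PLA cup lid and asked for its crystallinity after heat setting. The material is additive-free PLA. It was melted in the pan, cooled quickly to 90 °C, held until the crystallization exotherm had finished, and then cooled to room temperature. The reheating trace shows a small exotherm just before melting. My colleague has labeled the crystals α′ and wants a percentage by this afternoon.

Do I have any reason to doubt that label? I would if the lid contained polyethylene glycol, which lets α grow below 100 °C. A pre-melting exotherm could then come from a little α′ formed during reheating. But this PLA has no additives, and neat PLA held at 90 °C forms α′. The ordinary reading stands.

I will integrate the exotherm from the hold and divide by Δhα′(T) = 20.9 + 0.74T − 0.0011T², with T in °C, which gives about 79 J/g. I will quote that calibration with the percentage.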